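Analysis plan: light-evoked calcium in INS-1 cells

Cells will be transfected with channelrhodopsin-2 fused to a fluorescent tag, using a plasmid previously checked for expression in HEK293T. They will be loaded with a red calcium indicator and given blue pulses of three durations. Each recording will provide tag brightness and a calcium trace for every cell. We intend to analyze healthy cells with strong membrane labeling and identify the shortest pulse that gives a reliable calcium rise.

Selecting strongly labeled cells can backfire with STIM1-derived actuators, which depend on endogenous Orai and can give smaller responses at high expression in a β-cell line. Channelrhodopsin-2 forms its own pore and raises calcium mainly through depolarization, so there is no balance with Orai to correct. We will therefore select cells as intended, applying one brightness threshold throughout. We will calculate peak (F − F0)/F0 from the prestimulus baseline, retain selected cells that fail to respond, and compare pulse durations using independent transfections as replicates.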